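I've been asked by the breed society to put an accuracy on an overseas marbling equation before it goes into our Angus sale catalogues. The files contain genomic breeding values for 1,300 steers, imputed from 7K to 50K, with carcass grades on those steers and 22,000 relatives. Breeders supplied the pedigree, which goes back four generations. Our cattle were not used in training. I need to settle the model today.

Imputed genotypes paired with breeder-reported parents catch my eye. Errors in either mean these predictions, fully heritable in principle, might show a heritability of only a half. Setting their residual to zero should then understate accuracy by treating noise as inheritance. I'll estimate their heritability first, then fit them with marbling by bivariate pedigree REML, leaving both residual variances free. The steers have both records, so I'll also estimate the residual covariance, which could inflate accuracy if positive and ignored. I'll report the genetic correlation and that heritability with standard errors, and check the expected bias with a constrained rerun.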